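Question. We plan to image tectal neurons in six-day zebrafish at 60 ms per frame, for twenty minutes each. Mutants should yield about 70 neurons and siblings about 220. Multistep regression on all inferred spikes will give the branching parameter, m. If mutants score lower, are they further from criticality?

Model answer. The groups differ in something besides the property being scored. Whenever such a difference feeds the score, it can pass for a real effect. In ion-conductance microscopy, surface charge alters a probe's hovering distance, so weakly charged layers on strongly charged supports look too thick.

Here the extra input is neuron count. Summing a fixed subset's spikes into slow frames makes multistep regression underestimate m, severely below roughly 100 neurons in simulations. Mutants could score lower with identical dynamics, so the conclusion does not follow.

Refit random subsets of several sizes in each fish, and plot m against count. Blind to genotype, choose one count on the plateau, provisionally 125 or more, and average repeated draws there. Mutants with 70 neurons would be excluded, so record more of their cells before comparing.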